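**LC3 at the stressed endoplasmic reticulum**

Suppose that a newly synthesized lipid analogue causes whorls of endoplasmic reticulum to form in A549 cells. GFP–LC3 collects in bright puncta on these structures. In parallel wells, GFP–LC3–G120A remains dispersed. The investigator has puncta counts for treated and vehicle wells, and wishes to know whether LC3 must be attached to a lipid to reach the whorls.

These counts cannot decide the matter. A mutant that stays dispersed in wild-type cells can form puncta once all lipidation is removed, possibly because native lipidated LC3 no longer outcompetes it. How often this happens is unknown, so test it directly. Introduce each reporter separately into parental cells and ATG5 knockouts lacking LC3-II, and calculate treated minus vehicle puncta per cell for each combination. Recruitment of both reporters to whorls in knockouts shows that lipidation is dispensable. A response confined to normal GFP–LC3 in parental cells supports a requirement, provided knockouts still make whorls.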